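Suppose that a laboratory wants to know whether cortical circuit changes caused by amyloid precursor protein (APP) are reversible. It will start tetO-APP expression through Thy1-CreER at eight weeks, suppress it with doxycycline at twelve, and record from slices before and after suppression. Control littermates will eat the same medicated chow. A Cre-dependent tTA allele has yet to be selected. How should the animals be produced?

Doxycycline might affect neurons directly, but the shared diet controls for that.

The harder matter is selecting one stage of a cascade before seeing the cascade run. It is natural to suppose that a more powerful stage gives a larger output. Yet its power was measured in particular company, and among new components any stage may fail, reducing the output to nothing.

In this case the stage is the converter between Cre and the tetO responder. Promoter strength and fluorescent reporter performance both favour the CAG-driven ztTA over ROSA-LNL-tTA. If APP never came on, however, there would be nothing to reverse, and unchanging recordings could be mistaken for evidence that adult circuits tolerate the protein.

With Thy1-CreER and tetO-APP, the ranking is in fact overturned. ROSA-LNL-tTA raises total APP two- to threefold, while ztTA can leave the cortical transgene undetectable. The cause has not been found, and the evidence supports only a default for similar crosses.

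The laboratory should therefore begin with ROSA-LNL-tTA and five groups of about four mice: nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen. Two weeks after induction, it should test for human APP with 6E10, including a positive lysate, and measure total APP with Y188. Each APP/GAPDH ratio is divided by the nontransgenic mean. Values of two to three in induced triples justify expansion, whereas values near one call for checking cassette excision and tTA transcripts.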